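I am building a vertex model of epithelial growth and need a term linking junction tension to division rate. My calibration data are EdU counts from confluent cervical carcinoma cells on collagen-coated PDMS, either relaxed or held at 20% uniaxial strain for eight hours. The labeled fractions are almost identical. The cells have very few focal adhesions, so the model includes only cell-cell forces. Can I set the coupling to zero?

Leave the coupling undecided until you have recalibrated with focal adhesion kinase (FAK) suppressed. Deforming PDMS also loads matrix attachments, however inconspicuous, and FAK activated there favors division. Your zero could be the sum of two opposing responses.

Collect relaxed and strained measurements in four arms: solvent, PF-573228, drug with nontargeting siRNA, and drug with α-catenin siRNA. Exposure must begin two hours before loading and last through labeling, in relaxed chambers too. Starting from 10 µM, choose the smallest dose that eliminates the strain-induced increase in basal FAK Tyr925 phosphorylation without detaching or arresting cells. Label with 10 µM EdU during hours six to eight.

Compute log R for each arm in at least four independent repeats, where R is the strained labeled fraction over its relaxed counterpart. An inhibitory term is justified if the drug makes log R negative and α-catenin depletion returns it toward zero. In that case, model the matrix contribution separately.

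Published responses are inconsistent, even in sign, so cross-check with an independent FAK blockade. Your calibration will describe applied strain, since junction tension remains unmeasured.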